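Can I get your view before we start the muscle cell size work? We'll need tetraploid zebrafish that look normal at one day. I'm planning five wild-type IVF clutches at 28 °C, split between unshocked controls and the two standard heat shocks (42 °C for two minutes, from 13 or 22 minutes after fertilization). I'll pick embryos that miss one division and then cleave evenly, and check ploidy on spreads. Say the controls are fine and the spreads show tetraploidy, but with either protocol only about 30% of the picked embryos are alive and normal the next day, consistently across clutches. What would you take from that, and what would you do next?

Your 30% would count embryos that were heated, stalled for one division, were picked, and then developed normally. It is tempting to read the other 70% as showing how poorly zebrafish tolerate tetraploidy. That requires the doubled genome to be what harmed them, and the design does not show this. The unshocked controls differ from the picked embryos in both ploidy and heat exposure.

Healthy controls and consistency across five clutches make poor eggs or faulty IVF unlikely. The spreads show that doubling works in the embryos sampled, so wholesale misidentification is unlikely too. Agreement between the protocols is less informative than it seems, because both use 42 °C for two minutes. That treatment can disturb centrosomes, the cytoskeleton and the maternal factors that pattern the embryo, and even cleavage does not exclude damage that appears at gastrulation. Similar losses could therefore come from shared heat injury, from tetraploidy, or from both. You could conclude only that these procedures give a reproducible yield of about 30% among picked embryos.

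Would the same heat do equal harm at any other moment? Between 13 and 22 minutes the egg is bringing its pronuclei together, fusing them and entering mitosis. Two poor results on either side of those events do not tell you what happens during them, and successful doubling says nothing about how well the heat was tolerated. That makes timing worth questioning, although no argument from your plan could show that a better time exists.

Here the guidance is purely empirical. Embryos can tolerate the shock better at around 18 minutes at 28 °C, just before the first mitosis begins. The window may be only about two minutes wide and can shift between laboratories. Nobody knows why it occurs, and support for it is still slender.

I would run a timing series before the muscle work. Divide three synchronized clutches among unshocked controls and shocks starting at 13, 16, 18, 20, 22 and 24 minutes, all at 42 °C for two minutes. Pick as planned, and count normal one-day embryos both per picked embryo and per treated egg. Use the best time, once spreads confirm that its healthy embryos are tetraploid.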